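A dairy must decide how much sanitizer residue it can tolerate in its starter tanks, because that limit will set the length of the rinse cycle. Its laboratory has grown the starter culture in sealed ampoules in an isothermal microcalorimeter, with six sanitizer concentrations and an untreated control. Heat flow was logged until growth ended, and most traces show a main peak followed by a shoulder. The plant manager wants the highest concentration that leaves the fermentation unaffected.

Base the limit on the most sensitive metabolic phase, judging each phase by both maximal rate and apparent nutrient affinity. A limit drawn from early growth alone may be too generous. The starter can begin normally and falter later, or a higher maximal rate can conceal a loss of affinity.

First, integrate heat flow P to obtain cumulative heat H, and plot P against H. This removes delays and makes exponential growth linear. Divide the curves at peaks and shoulders into consecutive phases, without summing them or resetting H. Omit transitions and late stress tails.

Next, assuming that heat tracks biomass, describe each phase by

P = r0·H·(H0 − H)/(H0 − H + Hf).

Here r0 is the maximal rate, H0 is the extrapolated heat at nutrient exhaustion, and Hf is the half-saturation constant, which rises as affinity falls. Add the heat equivalent of any substantial inoculum to the leading H.

From the peak (Hm, Pm), scan s between 0.5 and 1, calculating H0 = Hm/s, r0 = (Pm/Hm)·s/(2s − 1) and Hf = Hm·(1 − s)²/[s(2s − 1)]. Repeat with nearby peak coordinates and keep the smallest residuals. Their standard deviation should be below about 1.5% of peak power, and the first phase's initial slope should match r0·H0/(H0 + Hf). Vary the range and peak height to test stability. Distrust fits near s = 0.5, and leave phases peaking before H0/2 unfitted.

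Finally, for matching phases, plot y = x·r0,dose/r0,control against x = Hf,control/(Hf,control + Hf,dose) in dose order. From the control at (0.5, 0.5), downward movement indicates a lower maximal rate, movement toward the origin lower affinity, and horizontal movement compensation.

Report both coordinates, and propose the highest concentration up to which every phase stays within the scatter of replicate controls. Evidence for this analysis covers only a few metal exposures, so confirm the limit in a pilot fermentation before changing the rinse.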